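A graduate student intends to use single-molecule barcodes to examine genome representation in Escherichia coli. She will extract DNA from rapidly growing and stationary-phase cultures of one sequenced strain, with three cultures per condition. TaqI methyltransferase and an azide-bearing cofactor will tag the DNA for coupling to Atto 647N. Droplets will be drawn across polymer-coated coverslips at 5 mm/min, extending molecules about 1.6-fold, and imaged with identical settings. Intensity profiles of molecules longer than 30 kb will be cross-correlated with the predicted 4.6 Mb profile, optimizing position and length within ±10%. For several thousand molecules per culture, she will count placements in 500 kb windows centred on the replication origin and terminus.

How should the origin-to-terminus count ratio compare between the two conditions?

Let's draw the chromosome as a circle, with forks moving from origin to terminus. In fast growth, rounds of replication overlap. With a replication time of roughly 40 minutes and doubling every 20 to 25 minutes, we expect about three to four origins per terminus. In stationary phase, most rounds have finished, giving about one.

Could uneven stretching erase that difference? We already fit length within ±10%, which absorbs ordinary variation between molecules deposited at a fixed speed. Molecules outside that range, or stretched unevenly along their length, may be misplaced, especially the shortest ones. But both conditions get the same deposition, and a misplaced molecule has no reason to favour the origin only in growing cultures.

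Let's put rough numbers on it. Each window covers 11% of the genome. If the true shares in growing cells are 18% and 6%, scattering half of all molecules at random gives about 14.5% and 8.5%. The ratio drops from 3 to 1.7, which is still clear with hundreds of counts per window. We would need nearly all placements to fail to lose the contrast. If one window attracts false matches, the stationary cultures will reveal that bias.

So we expect a clearly higher ratio in rapidly growing cultures, roughly two to three after window averaging and some misplacement, against close to one in stationary phase. The direction is robust, although the measured difference may understate the true one.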